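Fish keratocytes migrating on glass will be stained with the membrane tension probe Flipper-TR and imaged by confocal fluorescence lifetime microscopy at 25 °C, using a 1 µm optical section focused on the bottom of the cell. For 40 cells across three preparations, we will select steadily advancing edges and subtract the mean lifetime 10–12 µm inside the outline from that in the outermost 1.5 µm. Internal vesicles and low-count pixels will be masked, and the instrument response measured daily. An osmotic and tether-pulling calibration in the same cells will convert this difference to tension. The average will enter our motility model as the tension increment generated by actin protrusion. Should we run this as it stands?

Let's see what could separate those two lifetimes besides tension. Vesicles are masked, dim pixels are excluded and the instrument response is tracked, so the obvious artefacts are covered. Temperature is shared, and choosing steady edges avoids mixing protrusion with retraction.

But what membrane is actually in each region? A keratocyte lamellipodium is only about 0.1–0.2 µm thick, so at the edge a 1 µm section collects both the upper and lower membranes. At 10–12 µm inside, you're likely to be reaching the cell body, where the upper membrane rises out of the section. You would then be subtracting mostly glass-facing membrane from a mixture of both surfaces.

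Would that matter? Flipper-TR reports lipid packing, which depends on composition as well as tension, and the adherent and free surfaces need not match. If they differed by 0.2 ns and contributed equally at the edge, you would see about 0.1 ns with no front-to-interior gradient on either surface. That could rival the signal you're after.

Does the calibration rescue it? It tells you how lifetime changes when tension changes, but it would convert a regional offset into apparent tension just as readily. Forty cells won't average that away, because they share the geometry. And even with matched surfaces, the edge could have distinct lipid packing, so attributing the difference to actin requires seeing it respond to protrusion.

So I wouldn't run it as it stands. Move the reference into the thin lamellipodium, using a z-stack to confirm that both regions include both membranes. Then measure the same cells before and just after acutely arresting protrusion, while the lamellipodium is still spread. Give the model only the part of the edge-to-reference difference that disappears on arrest, as your estimate of the protrusion-dependent increment.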